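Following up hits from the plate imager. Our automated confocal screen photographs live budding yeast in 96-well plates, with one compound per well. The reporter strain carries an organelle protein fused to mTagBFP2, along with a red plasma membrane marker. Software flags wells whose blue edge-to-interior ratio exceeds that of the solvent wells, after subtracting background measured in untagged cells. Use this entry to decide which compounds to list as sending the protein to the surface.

1. Treat every flagged well as provisional. Many mTagBFP2 fusions show intermittent, spurious plasma membrane signal in yeast, which survives background subtraction and overlaps membrane markers.
2. Build an otherwise identical GFP reporter, so that only the fluorophore differs.
3. Plate both reporters with compound and solvent on at least three days. Score the fraction of ringed cells per day, because replicate wells cannot reveal variation between experiments.
4. List a compound only if it reproducibly produces rings with GFP too. Rings seen only in blue probably come from the tag.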